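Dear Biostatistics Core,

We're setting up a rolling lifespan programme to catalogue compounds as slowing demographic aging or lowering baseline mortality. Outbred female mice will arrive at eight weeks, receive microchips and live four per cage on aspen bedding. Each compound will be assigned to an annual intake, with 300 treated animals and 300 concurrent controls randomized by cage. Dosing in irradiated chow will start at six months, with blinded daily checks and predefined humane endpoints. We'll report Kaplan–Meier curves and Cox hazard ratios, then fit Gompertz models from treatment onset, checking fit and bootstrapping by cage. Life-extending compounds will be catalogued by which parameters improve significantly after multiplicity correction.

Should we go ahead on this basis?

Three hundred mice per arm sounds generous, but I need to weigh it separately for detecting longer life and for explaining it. For detecting longer life, that number with concurrent controls and cage randomization is sound. For a permanent label, I need to ask how many times the pattern of benefit has been observed. The answer is once, because all of a compound's mice share one intake and one history of food and husbandry.

Is that pattern likely to be fragile? The log hazard ratio at any time equals the change in log baseline plus the change in slope multiplied by time. Most deaths occur late, so quite different combinations give nearly the same overall benefit. If a compound helps somewhat earlier in one intake and later in another, it could appear to lower baseline mortality in the first and slow aging in the second. Both fits might look good. Resampling cages cannot measure differences between intakes, and more mice or stricter significance would only describe the one cohort more confidently. I cannot predict how often labels would change, but this design would never reveal it.

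I would keep the survival analysis and withhold classification until each life-extending compound has been tested in a second, independent intake. I would fit each cohort separately and catalogue only effects that recur with similar direction and size, leaving the rest as life-extending but unclassified.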